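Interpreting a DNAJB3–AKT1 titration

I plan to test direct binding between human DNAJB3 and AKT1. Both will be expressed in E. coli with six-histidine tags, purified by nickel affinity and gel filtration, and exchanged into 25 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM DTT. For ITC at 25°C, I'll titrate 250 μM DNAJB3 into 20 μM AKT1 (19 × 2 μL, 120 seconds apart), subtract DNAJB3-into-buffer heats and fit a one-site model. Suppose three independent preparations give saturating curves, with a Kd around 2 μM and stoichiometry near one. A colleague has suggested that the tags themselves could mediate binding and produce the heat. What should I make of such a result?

Let's start with what a one-site ITC fit was built for: soluble, well-defined molecules whose heat of association fades as sites fill. Assuming a 200 μL cell, we deliver 9.5 nmol of DNAJB3 into 4 nmol of AKT1, and the cell concentration is ten times the Kd. That gives us enough curvature and excess titrant for a sensible fit.

Could the tags supply that curve? At pH 8, histidines are mostly uncharged, and two short, flexible tags have little reason to associate at micromolar affinity. The credible route is bridging by leached nickel. To explain a stoichiometry near one, however, we would need roughly one metal ion per complex, approaching 20 μM in the cell, in all three preparations. Gel filtration and buffer exchange remove free nickel, while Tris and DTT compete for what remains. Traces could survive, but ample metal that selectively joins DNAJB3 to AKT1 is unlikely. Any heat from DNAJB3 self-associations coming apart on dilution is largely covered by our blank.

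The fit also assumes reasonably uniform protein. Bacterial AKT1 lacks its normal activating phosphorylation and can fold imperfectly, and DNAJB3 is a chaperone that might recognise exposed segments. If only a small damaged fraction bound, though, we would expect a stoichiometry well below one. Gel filtration also removes large aggregates. Most of the AKT1 must be participating, although the heat cannot tell us which conformation is recognised.

We should therefore read this as good evidence of direct binding between the two recombinant proteins, at roughly equal molar proportions and a Kd near 2 μM in this buffer. Tag-mediated binding is an unlikely explanation, and one titration after removing a tag would answer your colleague directly. Whether phosphorylated AKT1 binds similarly, or the pair associates in cells, remains a separate question.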